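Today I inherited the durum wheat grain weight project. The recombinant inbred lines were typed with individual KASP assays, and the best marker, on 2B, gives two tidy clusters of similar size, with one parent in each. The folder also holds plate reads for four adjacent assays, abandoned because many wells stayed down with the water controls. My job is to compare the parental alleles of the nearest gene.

Four adjacent assays gave blank wells, and I need to know whose. If one parent and the same half of the lines failed each time, that parent may lack this stretch of 2B. The tidy marker cannot exclude that, since it might be reading the 2A homoeologue as its second allele.

I will line up the abandoned calls by position, then sequence a parental amplicon shared by 2A and 2B, spanning bases that distinguish them. Mixed peaks indicate both copies. With only 2A peaks, there may be no 2B allele to compare.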